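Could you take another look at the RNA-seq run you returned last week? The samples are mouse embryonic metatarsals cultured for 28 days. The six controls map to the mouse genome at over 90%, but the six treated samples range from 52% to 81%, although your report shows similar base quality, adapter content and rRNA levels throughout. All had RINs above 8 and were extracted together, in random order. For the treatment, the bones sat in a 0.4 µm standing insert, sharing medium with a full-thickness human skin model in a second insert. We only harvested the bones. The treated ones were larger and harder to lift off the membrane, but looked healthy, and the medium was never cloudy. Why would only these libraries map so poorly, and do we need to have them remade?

My best bet is human RNA from skin model cells that reached the bones, which would lower mouse mapping without affecting quality. Don't remake the libraries yet, since the same RNA would give the same result.

The quickest test is to run all twelve through FastQ Screen against mouse and human, then BLAST some unmapped reads. The possibilities, in order, are:

1. Human fibroblasts colonised the bones. Over weeks, they can reach a neighbouring standing insert despite 0.4 µm membranes and coat its contents in cells and matrix, which fits larger bones that stick. This may not happen in every setup, so check for abundant human COL1A1 and DCN. Overflow, damage or shared forceps can also transfer cells.
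2. Human vesicles or free RNA carried over, although these would hardly explain so many reads. Image future bones in place, then rinse well.
3. If the reads aren't human, check for mycoplasma, which leaves medium clear. A positive means repeating with clean cultures.

If they are human, realign every sample to a combined reference and keep the reads assigned uniquely to mouse. Around 20 million per sample is usually enough, and you can sequence the existing libraries deeper if short.

Filtering won't remove the effects of direct contact, and some of the extra size could be human tissue, so don't credit secreted factors yet. Stain any spare bones and their membranes for human nuclear antigen. Next time, keep medium below both rims, use separate forceps and include a filtered conditioned medium group. Cells may crawl along the shared floor, so try hanging inserts or fresh plates at each feed, then stain again.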